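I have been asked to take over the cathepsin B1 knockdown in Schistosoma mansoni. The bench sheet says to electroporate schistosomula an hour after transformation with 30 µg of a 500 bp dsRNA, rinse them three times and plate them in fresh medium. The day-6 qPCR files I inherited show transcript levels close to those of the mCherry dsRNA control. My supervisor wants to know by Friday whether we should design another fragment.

Before blaming the fragment, I should question those rinses. Worms this young are silenced mainly by continued soaking, probably because they start swallowing dsRNA almost immediately. After pulsing and rinsing, I can expect at most about 15% knockdown of a gut transcript like mine, and roughly half for a tegument transcript. Soaking alone should exceed 75% for either.

I will drop the pulse and leave about 400 worms in 1 ml with 30 µg of dsRNA for six days. Since laboratories report mixed results, I will run the old procedure alongside, giving each its own mCherry control.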